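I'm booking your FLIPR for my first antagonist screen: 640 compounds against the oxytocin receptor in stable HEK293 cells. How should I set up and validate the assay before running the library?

Use a two-addition calcium assay, with compound first and oxytocin at EC80 second. Seed about 15,000 cells per well overnight in black, clear-bottom, poly-D-lysine 384-well plates. Load no-wash calcium dye for an hour in HBSS with 20 mM HEPES.

First run an oxytocin curve, check DMSO tolerance, and confirm inhibition with L-368,899. Then run control plates on separate days, aiming for Z' above 0.5. Dispense gently, since HEK293 cells lift easily, and recheck EC80 daily.

Screen in duplicate at 10 µM (four plates), with vehicle and full-block controls on each. Record the first addition to catch agonists and fluorescent compounds, wait 15 to 30 minutes, then add oxytocin and read for two minutes. Confirm hits with concentration curves, and counterscreen against carbachol to exclude nonspecific calcium inhibitors.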